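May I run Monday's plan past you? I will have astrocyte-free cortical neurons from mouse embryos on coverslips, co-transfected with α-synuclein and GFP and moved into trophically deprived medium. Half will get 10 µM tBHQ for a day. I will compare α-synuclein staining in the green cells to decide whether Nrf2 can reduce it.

A flat result would tempt you to discard a pathway that works. Your neurons repress Nrf2, and that tBHQ dose fails to lower α-synuclein detectably even after de-repression. Give 1 µM trichostatin A for 8 hours, then 250 nM CDDO-TFEA for 24 hours, which does lower it. Confirm separately that 16 hours of trichostatin A raises Nrf2 mRNA. Alongside staining, measure Hmox1, Nqo1, the stress gene Jun and survival, with single-drug and Nrf2-knockout controls. Keep the combination if the protein drops and the cells stay healthy.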